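To learn what becomes of small blockages in the brain, physiologists inject fluorescent clots into a rat's carotid artery and look for them in tissue slices. The clots lodge, but can disappear within a day, by an unknown route. Tomorrow's slices then look as though nothing ever arrived.

Pharmacologists ask whether switching on a gene requires new protein by blocking protein synthesis. Some genes are held back at first and then catch up, probably because the drug also stresses the cell and removes natural brakes. Measured late, they seem never to have been affected. In both cases, the event is over before anyone looks.

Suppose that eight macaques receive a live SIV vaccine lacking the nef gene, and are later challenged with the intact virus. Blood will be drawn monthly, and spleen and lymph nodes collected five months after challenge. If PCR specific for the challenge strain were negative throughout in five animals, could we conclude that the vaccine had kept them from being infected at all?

Here, too, there is ample time for evidence to vanish. Like the clots, the virus could arrive and be removed, and like the recovered gene, the animal would look untouched. Infections that were merely controlled would be counted as prevented, flattering the vaccine.

Necropsy cannot be repeated at an earlier hour, so we need a lasting trace. PCR-negative animals can retain one, involving Nef, the protein that the vaccine lacks. Expose living lymph node cells for about 14 hours to Nef fragments that only the challenge virus encodes, and count responding T cells, using vaccinated, unchallenged animals as controls. Also stain spleen with an antibody specific for intact Nef.

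These tests rest on limited evidence, so a positive means probable controlled or cleared infection, and a negative falls short of proving protection. Report three groups: overtly infected animals, those with traces only, and those with no evidence of infection.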